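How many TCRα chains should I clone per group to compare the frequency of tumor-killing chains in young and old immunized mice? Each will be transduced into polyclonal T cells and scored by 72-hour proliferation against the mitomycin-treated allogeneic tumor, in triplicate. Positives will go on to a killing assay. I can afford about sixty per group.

Before calculating power, look at what gets counted: one activity, admitted only through another. Any positive that can't manage the second becomes a zero. Similarly, mouse feces can test negative for weeks while bacteria persist in the gut, for unknown reasons.

Your killers must also divide, and limited evidence suggests that about half may not do so measurably against tumor cells. Both frequencies could be too low, and unequal losses could mimic an age effect. More chains won't correct that.

Screen in parallel against splenocytes carrying the tumor's MHC haplotype, using 300,000 mitomycin-treated cells per 100,000 responders, with responder-strain controls. Advance chains that pass either assay, and count only confirmed killers. Pilot this in both age groups, testing some double negatives for killing, and calculate your sample size from those frequencies.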